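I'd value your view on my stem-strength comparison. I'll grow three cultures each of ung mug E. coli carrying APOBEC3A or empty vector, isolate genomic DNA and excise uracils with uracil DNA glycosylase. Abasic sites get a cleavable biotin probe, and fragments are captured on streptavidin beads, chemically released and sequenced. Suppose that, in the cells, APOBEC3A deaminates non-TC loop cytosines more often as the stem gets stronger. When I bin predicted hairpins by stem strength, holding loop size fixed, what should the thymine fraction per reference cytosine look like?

The first thing to check is whether a deaminated cytosine can still read as thymine once you have excised the uracil. It can. Release leaves a modified abasic site, and polymerases that bypass such sites mostly insert adenine. Also, any uracil already replicated in your ung mug cells has adenine opposite it. Failed bypass loses some molecules, but with loop size fixed, it should mainly shrink the signal without reordering the bins.

Could hairpins give a trend without APOBEC3A? Spontaneous deamination favours unpaired bases, and strong stems can affect capture and amplification. However, existing abasic sites are mostly lost purines, and coverage bias largely cancels in a fraction. To mislead you, background would have to generate C-to-T calls that climb with stem strength about as steeply as the enzyme's, which is unlikely and would show in the empty-vector cultures.

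Expect the thymine fraction at non-TC loop cytosines to rise with stem strength in the APOBEC3A samples, while empty vector stays low and roughly flat. Without a stem preference, both curves would be roughly flat. Absolute fractions will be small, and the sparse, strongest bins noisiest. Read the rise as relative preference, since enrichment and bypass prevent it from being an absolute deamination frequency.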